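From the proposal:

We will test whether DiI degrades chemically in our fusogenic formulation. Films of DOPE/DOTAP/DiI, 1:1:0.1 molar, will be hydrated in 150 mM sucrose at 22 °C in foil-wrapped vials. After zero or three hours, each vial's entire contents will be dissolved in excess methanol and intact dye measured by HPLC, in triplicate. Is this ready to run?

Review:

Photobleaching would be the obvious objection, but the foil deals with it. I also considered the high label content, since an additive can rearrange its host and defeat a method that needs a particular structure. About 5 mol% dye can connect DOPE/DOTAP bilayers at this temperature. That is probably why electroforming giant vesicles from the mixture requires cooling to around 3 °C.

Those connections may well form in your vials. They could bias recovery if you collected only free vesicles, but you dissolve everything, so dye in a connected mass is counted along with the rest. Whatever structure forms is simply part of the formulation whose stability you want to know at 22 °C.

The plan is ready. Hydrate at room temperature as written, dissolve each sample completely, and compare the intact dye peak at three hours with that at the start.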